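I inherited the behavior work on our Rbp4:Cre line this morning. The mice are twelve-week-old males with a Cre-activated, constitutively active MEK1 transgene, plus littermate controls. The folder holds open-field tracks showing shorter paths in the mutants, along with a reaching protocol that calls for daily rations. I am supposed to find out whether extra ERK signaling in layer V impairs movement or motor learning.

These tracks come from animals with MEK1 activated in liver as well as cortex, because this driver recombines in both. Their enlarged livers might explain the shorter paths, although that is untested. I will report lower spontaneous activity, check the rotarod, and withhold any layer V claim until we have a brain-restricted manipulation.

Ordinary rationing can kill these mutants, so I will feed everyone freely except for 2-4 hours before one daily 5-minute reaching session. I will start at 2 hours, check condition daily, and stop for veterinary advice if any mouse sickens.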